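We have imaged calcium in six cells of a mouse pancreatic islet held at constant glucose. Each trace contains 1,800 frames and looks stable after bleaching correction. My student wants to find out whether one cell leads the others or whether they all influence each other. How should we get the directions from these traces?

An apparent all-to-all network is the answer to treat most cautiously. Calcium responses can have thresholds, and a few nonlinear connections can make linear methods draw false arrows throughout the islet. Phase shuffling will not reliably remove them.

Calculate partial directed coherence (PDC), picking autoregressive order by the Bayesian information criterion and testing with at least 100 phase-shuffled datasets. Cross-check with partial mutual information on mixed embedding (PMIME). For each cell, search all credible delays, adding the past value with greatest nearest-neighbour conditional mutual information about its future until nothing significant remains. Contributing cells are its drivers.

Should PDC show many more arrows and little agreement, set its whole map aside as suspect. Before adopting PMIME, ask whether cells communicate only at particular oscillation frequencies, which can defeat it. PDC suits that case if coupling is linear. Otherwise, neither is dependable.

Labs report inconsistent results, so simulate known wiring with your trace length and spectra, including linear, quadratic and band-limited links. Across roughly 100 runs, check that each absent arrow appears no more often than about your significance level.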